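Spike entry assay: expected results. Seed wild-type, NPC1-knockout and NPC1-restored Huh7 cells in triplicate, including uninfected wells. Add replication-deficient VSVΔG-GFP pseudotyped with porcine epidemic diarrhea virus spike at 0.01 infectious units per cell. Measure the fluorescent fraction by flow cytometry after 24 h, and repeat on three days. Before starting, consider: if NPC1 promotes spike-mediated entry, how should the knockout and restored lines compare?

A misleading result with clean uninfected wells would most plausibly trace back to pseudotype production. VSVΔG stocks are usually made using G-complemented virus, and leftover G-bearing particles give GFP without using spike. Because VSV-G entry does not require NPC1, these would put a floor under all three lines. To hide the effect, they would have to supply a large share of the infectivity. Routine washing and anti-G neutralisation normally keep that share small in susceptible cells such as Huh7, and a spike-free preparation made in parallel would confirm it.

GFP also requires VSV gene expression after entry, so a less permissive knockout clone could mimic an entry defect. However, restoration in that clone tests for clonal and off-target differences, and there is little reason to expect NPC1 loss to strongly impair VSV expression itself.

At 0.01 infectious units per cell, as titrated on wild-type cells, about 1% should fluoresce. The particles cannot spread, so the signal is nearly proportional to entry, and 50,000 events would give roughly 500 positives.

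The knockout should therefore show a lower fluorescent fraction, and the restored line should return towards the wild-type value of about 1%. Rescue may be partial if NPC1 re-expression is uneven.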